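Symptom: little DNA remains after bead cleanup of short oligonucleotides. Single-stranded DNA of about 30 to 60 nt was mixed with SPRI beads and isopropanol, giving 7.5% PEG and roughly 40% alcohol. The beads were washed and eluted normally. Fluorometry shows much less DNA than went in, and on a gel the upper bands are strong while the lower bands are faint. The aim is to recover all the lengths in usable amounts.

This pattern arises during binding. Each length moves onto the beads over its own narrow range of isopropanol concentration, and shorter strands need more. At 7.5% PEG, half recovery takes about 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. Although 40% sounds generous, it leaves most DNA under 40 nt in the supernatant, where no change to elution can reach it.

1. Let the shortest wanted strand set the concentration. Use at least 51% for 37 nt. For 30 nt, use 54.5% and expect a little over half back.
2. Keep PEG at 7.5%. For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). Add 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. At 54.5%, a 32 µl sample takes 150 µl of beads and 218 µl of isopropanol. Pipette carefully, since three percentage points can change recovery twofold or more.
3. If you saved the first supernatant, rescue it. Calculate the 54.5% recipe from the original sample volume, subtract what you already added, and supply the difference. This fraction will also contain any longer strands missed earlier.
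4. For each length, divide the amount you need by its fractional recovery to find the required input.
5. Test each oligo alone at the chosen concentration and three points either side, measuring input and eluate by fluorometry. Then examine the mixture on a gel, because strands can bind differently together.

These estimates rest on one bead formulation and about 100 ng of DNA in 50 µl. Recalibrate for RNA, duplexes, modified oligos or buffers containing PEG. Strands near 20 nt recover poorly even at 54.5%, and lengths much less than 20 nt apart will not separate cleanly.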